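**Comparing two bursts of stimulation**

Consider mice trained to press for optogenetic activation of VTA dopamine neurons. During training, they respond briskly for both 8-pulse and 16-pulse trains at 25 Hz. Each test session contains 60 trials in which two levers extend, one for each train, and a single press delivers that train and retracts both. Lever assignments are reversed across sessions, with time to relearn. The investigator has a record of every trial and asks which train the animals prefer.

Most people would begin by calculating the share of trials on which each train was chosen, and here that is correct.

Trouble arises when trains are compared by pressing rate on a continuously available lever. Animals may then respond at full speed for all of them, and a lockout of about 1 s after train offset can expose the differences. In this design, each trial yields one choice. However fast a mouse moves, it remains free to select either lever, so no speed ceiling constrains the measure and no added lockout is needed.

For each mouse, divide 16-pulse choices by completed trials once performance has settled. Average the two lever assignments equally to offset side bias. Test these proportions against 0.5 with a one-sample t test, treating the mouse as the unit, and report the confidence interval. A value reliably above 0.5 indicates preference for the longer train.

Schedule effects are inconsistent across laboratories, so confirm that your own animals complete most trials and that their preference follows the train after reversal.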